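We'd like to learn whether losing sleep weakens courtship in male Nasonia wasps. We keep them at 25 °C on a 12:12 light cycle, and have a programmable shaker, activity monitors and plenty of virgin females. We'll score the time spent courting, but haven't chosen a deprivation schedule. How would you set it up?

Choosing a schedule fixes three things together: time kept awake, the hour of testing and the amount of physical disturbance. Any of them can influence behaviour, so a single schedule can miss an effect or misattribute it.

The natural choice, dusk to dawn, might give you false reassurance. Drosophila males court almost normally after ZT12-ZT0 (ZT0 is lights-on), less after ZT16-ZT4, and far less after 16 hours. The reason is uncertain, and wasps may differ.

I would pilot 12 and 16 hours, each ending at ZT0 and at ZT4, starting with 15 seconds of shaking per minute. Test 30 minutes afterwards against undisturbed males, and monitor parallel groups for lost sleep and rebound. For any schedule that lowers courtship, also run half the window at 30 seconds per minute, stopping at the same hour. If extended wakefulness is the cause, these equally shaken males should court more.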